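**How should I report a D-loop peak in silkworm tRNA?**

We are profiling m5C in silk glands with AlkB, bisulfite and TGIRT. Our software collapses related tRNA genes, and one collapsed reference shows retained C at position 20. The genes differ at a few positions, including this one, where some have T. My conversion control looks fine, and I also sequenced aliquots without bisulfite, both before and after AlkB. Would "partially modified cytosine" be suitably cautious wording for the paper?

**Best answer**

Even that claims too much, because the base responsible may be a uridine. Your T-containing genes can produce tRNAs with acp3U at position 20. It survives AlkB, and TGIRT frequently copies it so that the read shows C. An unmodified conversion control says nothing about this.

Take your AlkB-only aliquot and group reads using the other variable positions. Leave position 20 out, or the errors will be sorted as C genes. Calculate the C-encoding share, f, and the proportion of U-encoding reads showing C, e. You should expect bisulfite retention of about (1−f)·e with no methylation whatsoever. Don't rescue the peak by dividing by f, as that boosts this background too.

Claim m5C only if your peak is clearly higher than that expectation, or remains in converted reads independently traced to C genes. Otherwise, write that it most likely arises from misincorporation at a modified uridine and was not interpreted as m5C. Keep "probably" in front of acp3U unless you confirm it, for example by mass spectrometry.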